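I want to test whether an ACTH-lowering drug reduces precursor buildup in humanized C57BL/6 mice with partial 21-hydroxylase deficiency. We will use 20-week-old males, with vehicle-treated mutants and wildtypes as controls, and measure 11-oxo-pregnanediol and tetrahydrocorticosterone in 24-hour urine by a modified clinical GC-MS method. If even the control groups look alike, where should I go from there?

Ask where those analytes came from. Adjusting a human test for an animal's different precursor still assumes that both species dispose of it alike. If the animal performs further reactions, the signal ends up in molecules that the method never records.

Choosing 11-oxo-pregnanediol allows for the absence of adrenal CYP17A1, but not for the extensive hydroxylation that mice carry out. You might therefore abandon urine monitoring, or dismiss a useful drug. Tetrahydrocorticosterone cannot rescue your design, because it is undetectable even in wildtype males and distinguishes only female genotypes.

Go after tetrahydroprogesterone with three additional hydroxyl groups, tentatively assigned to positions 6, 11 and 16. It marks mutants of both sexes. Rerun control urines as methyloxime-trimethylsilyl derivatives in full scan, starting from the calculated molecular ion at 683 and fragments at 652 and 562. Use the complete spectrum and retention index to exclude tetrahydrocortisol, then pick quantifier and qualifier ions from what you observe. Its response to treatment is unestablished, so check that it follows plasma progesterone in dosed animals before making it your endpoint.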